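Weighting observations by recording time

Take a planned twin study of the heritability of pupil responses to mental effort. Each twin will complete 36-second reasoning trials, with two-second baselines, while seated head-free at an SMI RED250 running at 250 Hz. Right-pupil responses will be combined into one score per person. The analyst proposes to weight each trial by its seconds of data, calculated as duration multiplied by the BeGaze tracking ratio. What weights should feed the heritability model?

The weights must come from counted samples. In head-free RED250 data, BeGaze's ratio credits long gaps labeled as blinks, so many incomplete trials look well tracked. A near-perfect trial can lack about a third of one eye's signal and would receive 36 seconds of weight for roughly 24 of data. That error carries into each twin's score.

For every trial and baseline, export the raw timestamps, right-eye diameters and event labels. Count positive, non-blink samples before interpolation. Coverage is this count divided by 250 times the duration in seconds. Find the longest blink as well.

Where only ordinary blinking separates coverage from the ratio, the usual screen suffices. Otherwise, follow an 80% ratio screen by excluding trials with blinks over 5,000 ms, and inspect coverage for accumulated gaps. Require baselines to have at least 200 valid samples and no blink over 500 ms. These limits are practical choices, and others might serve equally well.

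Finally, remove zeros, blinks and 100 ms on either side of blinks, and report exclusions by rule. Use the surviving sample count divided by 250 as each trial's weight.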